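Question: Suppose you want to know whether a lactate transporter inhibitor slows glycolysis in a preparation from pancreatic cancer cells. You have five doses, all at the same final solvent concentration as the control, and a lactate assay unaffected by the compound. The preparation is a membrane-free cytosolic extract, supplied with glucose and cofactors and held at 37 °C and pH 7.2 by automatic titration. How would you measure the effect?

Model answer: Solvent effects are the obvious concern, but every vessel receives the same amount.

Reading production in the presence of an export blocker can mislead, because product trapped behind a barrier steepens its own gradient and restores its escape. In intact cells, lactate can offset partial transporter inhibition in this way, while a fall in internal pH can slow glycolysis and resemble an export limit. Findings vary between labs, so a claim about cells needs checking against measured permeability and intracellular pH.

However, compensation requires an enclosed compartment, and this extract has none. Nor can its pH drift, since the enzymes sit in the titrated solution.

An ordinary dose-response assay is therefore right. Sample replicate reactions at several times, fit the linear part of each lactate curve, and divide by the control slope. A lower slope shows that the compound slows glycolysis in the extract, independently of export.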